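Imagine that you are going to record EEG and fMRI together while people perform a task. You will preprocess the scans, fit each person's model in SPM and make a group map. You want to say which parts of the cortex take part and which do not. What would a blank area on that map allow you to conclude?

You can conclude nothing until you know that the area was tested. People running these experiments have seen cortex appear so dark that SPM treats it as non-brain. By default, a voxel has to exceed 80% of the global mean in every volume, and it has to pass in everybody to reach the group analysis. So one person can erase a region, and bilateral activity can look one-sided. No change to your p-value threshold will restore it.

Start, then, by laying the individual and group masks over the anatomy. Work out how much of each region is included, and look for dark patches in each person's mean image.

If usable cortex has been lost, take each person's normalised, smoothed mean, M, and average across people to get G. Multiply their smoothed volumes by G / M, protecting against division by almost zero, then refit and check the masks again. This is a serviceable fix, though it has not been shown to beat changing the mask. It leaves shared darkening in place and scales noise too, so compare temporal signal-to-noise between sides before testing asymmetry. Interpret only the cortex you actually tested.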